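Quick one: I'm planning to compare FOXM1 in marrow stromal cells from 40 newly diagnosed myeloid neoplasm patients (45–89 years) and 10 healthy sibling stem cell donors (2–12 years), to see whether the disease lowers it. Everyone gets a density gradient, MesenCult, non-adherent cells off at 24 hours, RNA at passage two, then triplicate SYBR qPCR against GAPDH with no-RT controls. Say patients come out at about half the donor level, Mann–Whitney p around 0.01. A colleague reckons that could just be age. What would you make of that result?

Think about what these cells go through before you lyse them. They leave the marrow largely quiescent, attach to plastic and are pushed to divide for weeks. A child's marrow generally supplies more colony-forming cells, with longer telomeres and more capacity to divide. An older adult's fewer founders need more doublings to fill the same flask, so by passage two more of their descendants are slow or senescent. Matching passage number doesn't match that history.

FOXM1 responds directly to this, because it is expressed in cycling cells, peaks around S and G2/M, and falls with quiescence and senescence. GAPDH stays on in cells that have stopped dividing, so your ratio largely tracks the cycling fraction. As a rough illustration, 20% cycling against 40% would give your whole effect, and that is quite plausible between older adults and children. The disease could also slow these cells, but your groups are separated by at least 33 years, so statistical adjustment cannot tell the two causes apart. Even a flat age trend among patients would say little about childhood.

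Your colleague is right that age alone could produce this. The p value supports a difference between the cultures, but you can't attribute it to disease. You need controls of comparable age without a myeloid neoplasm, such as hip replacement patients or older donors, ideally sampled from the same site. Harvest at matched subconfluence and time after feeding, and record population doublings and Ki-67 or EdU, so you can see whether any remaining drop goes beyond slower proliferation.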